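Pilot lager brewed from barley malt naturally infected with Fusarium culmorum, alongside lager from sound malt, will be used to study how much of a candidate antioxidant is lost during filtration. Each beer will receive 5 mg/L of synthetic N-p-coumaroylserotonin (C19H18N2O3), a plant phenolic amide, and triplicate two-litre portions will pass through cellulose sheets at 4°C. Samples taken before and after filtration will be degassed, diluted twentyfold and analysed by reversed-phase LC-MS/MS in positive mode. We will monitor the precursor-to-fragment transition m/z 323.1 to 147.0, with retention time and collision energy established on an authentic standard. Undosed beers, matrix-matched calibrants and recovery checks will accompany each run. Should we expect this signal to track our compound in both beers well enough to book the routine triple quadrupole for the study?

Protonated N-p-coumaroylserotonin has a mass of 323.14, and losing serotonin leaves the coumaroyl ion at 147.04, so the transition makes chemical sense. That fragment is common to coumaroyl compounds, though. Could others in beer contribute? Barley's coumaroylagmatine gives it, but its precursor at 277 would be rejected by the first quadrupole. An interferent must match the precursor, fragment and retention time together. Even an isomeric cinnamoyl amide, with the extra oxygen on its amine portion, would mainly give 131.

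What about the infected malt making the compound itself? Cereals produce phenolic amides, including serotonin conjugates, in response to fungal attack, so a genuine background peak is plausible. Would it compete with the dose? At roughly 170 grams of malt per litre, each milligram per kilogram of malt could contribute at most 0.17 mg/L, about three percent of the addition. Matching the dose would take around 30 mg/kg surviving mashing, boiling and fermentation intact. I think that unlikely, and the undosed beers would measure it directly. Native molecules would also be filtered like the synthetic ones.

Could the matrix conceal a loss? If filtration removed substances that suppress ionisation, the response could rise as the concentration fell. However, twentyfold dilution reduces suppression while leaving 250 ng/mL, which is ample for a triple quadrupole. Even a ninety percent loss leaves 25 ng/mL. Sugars and salts should elute well before this amide, and matrix-matched calibrants and recovery checks would expose remaining bias.

Might the compound vanish for another reason? Coumaroyl amides can isomerise in light, and hydroxyindoles can oxidise, but cold, acidic, oxygen-poor beer should make both slow over an ordinary filtration. Binding to cellulose or retained haze is part of the loss being studied.

Yes, I expect the signal to track the compound in both beers, and I am quite confident that the planned controls are sufficient. The routine triple quadrupole is adequate for this study and can be booked.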